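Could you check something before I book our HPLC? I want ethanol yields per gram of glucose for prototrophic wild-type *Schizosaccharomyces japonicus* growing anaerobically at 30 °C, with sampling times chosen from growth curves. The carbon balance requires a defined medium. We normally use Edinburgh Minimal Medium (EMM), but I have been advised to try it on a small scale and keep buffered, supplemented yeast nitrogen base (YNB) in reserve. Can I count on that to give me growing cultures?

Yes, that YNB supports anaerobic growth of the wild type at 30 °C without added sterols, though the advice isn't based on a direct comparison with EMM. Going straight to EMM could leave you with no growing cells to sample. It can give roughly aerobic rates at 37 °C, yet some labs get no growth, and nobody knows why.

Take aerobic overnights into deoxygenated precultures, then passage into matching medium at the end of exponential growth. Do this in replicate with EMM and yeast extract with supplements (YES), keeping aerobic EMM alongside. Passage live *S. pombe* anaerobically in both media too. If it keeps dividing, look for oxygen and rerun.

Stay with EMM if growth continues after passage. If failures extend beyond anaerobic EMM, examine your strain, media and equipment. If that condition alone fails, even before passage, prepare YNB without amino acids with 111 mM glucose, 14.7 mM potassium hydrogen phthalate, 15.5 mM disodium hydrogen phosphate, 93.75 mg/l adenine, and 75 mg/l each of uracil, histidine and leucine. Omit nothing, confirm growth after passage, and book the HPLC.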